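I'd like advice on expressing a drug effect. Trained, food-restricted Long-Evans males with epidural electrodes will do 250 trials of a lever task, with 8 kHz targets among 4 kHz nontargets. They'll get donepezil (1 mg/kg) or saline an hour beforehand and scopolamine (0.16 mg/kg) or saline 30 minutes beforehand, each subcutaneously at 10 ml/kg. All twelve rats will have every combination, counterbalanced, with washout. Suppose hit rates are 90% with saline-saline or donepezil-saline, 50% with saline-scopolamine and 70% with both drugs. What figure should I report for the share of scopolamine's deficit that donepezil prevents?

Your number starts as a tone, which the rat must hear, classify and answer with a press, so it helps to ask where a hit can be lost along the way.

Before the tone arrives, two injections and the handling could unsettle the animal, and 10 ml/kg is a sizeable volume. However, every condition has the same injections, volumes and timing, so a shared cost cancels in the differences. To distort the share, handling would have to interact strongly with one drug condition. With 30 minutes to settle and 90% hits after double saline, that is unlikely.

Between hearing and pressing, a detected target can go unanswered because scopolamine slows responding or dries the mouth and makes food less appealing. Donepezil could also add hits by increasing pressing generally. These possibilities affect whether you can call the effect attentional, but they leave the hit-rate arithmetic intact. Nontarget presses are left out of that number, so show false alarms alongside it.

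At the final subtraction, an independent benefit of donepezil could be counted as prevention. Your donepezil-saline condition shows none, and although 90% leaves limited headroom, it gives you no reason to adjust the baseline. Scopolamine costs 40 percentage points without donepezil and 20 with it.

Report 50%, calculated as (70 − 50)/(90 − 50). You could write that donepezil prevented half of the scopolamine-induced fall in hit rate at these doses, reducing it from 40 to 20 percentage points. Calculate this from the condition means, since individual ratios become unstable in rats with small deficits.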